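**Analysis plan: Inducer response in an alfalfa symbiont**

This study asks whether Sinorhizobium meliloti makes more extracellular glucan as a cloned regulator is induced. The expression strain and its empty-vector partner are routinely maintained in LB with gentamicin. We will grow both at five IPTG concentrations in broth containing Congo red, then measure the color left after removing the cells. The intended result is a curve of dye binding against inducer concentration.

**Medium.** Selection will end with the starter cultures, which will be pelleted and resuspended in antibiotic-free LB. Continuing it would risk gentamicin precipitating the dye, which could raise apparent baseline binding and flatten the curve. An antibiotic-matched blank would neither restore the soluble dye nor capture any effect of cells on precipitation.

**Additive check.** This interference is known only qualitatively, from liquid LB. We will therefore incubate and centrifuge cell-free dye medium with and without each additive. The final recipe must show no red pellet or absorbance loss.

**Measurement.** Cultures will begin at OD600 0.05 in LB with IPTG and 40 µg/mL Congo red. Dye-free cultures and sterile dye medium, also without gentamicin, will accompany every dose. Following static incubation, we will disperse the growth, spin at 14,000 × g for five minutes, and read supernatant A490 against LB.

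**Outcome.** We will plot 100 × [1 − (sample − dye-free culture)/sterile dye medium] against dose, normalized to biomass if needed. Plasmid retention, calculated as selective divided by nonselective endpoint colony counts, will be checked at each dose because loss could also flatten the response.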